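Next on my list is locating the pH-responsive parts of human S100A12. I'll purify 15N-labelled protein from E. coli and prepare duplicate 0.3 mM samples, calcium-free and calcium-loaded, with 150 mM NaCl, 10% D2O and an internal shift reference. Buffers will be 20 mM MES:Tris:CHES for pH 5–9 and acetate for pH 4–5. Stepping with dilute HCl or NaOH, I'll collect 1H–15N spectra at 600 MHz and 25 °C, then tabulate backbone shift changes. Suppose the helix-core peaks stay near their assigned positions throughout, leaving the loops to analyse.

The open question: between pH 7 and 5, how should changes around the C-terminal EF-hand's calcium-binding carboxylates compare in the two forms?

Amide shift mapping works best on soluble proteins that keep one fold and a defined ligand state, so that peaks can be followed and their movement interpreted locally. Your S100A12, a stable dimer of about 21 kDa, is a reasonable fit. Acid unfolding would undermine that, but it would move or remove the helix-core peaks and crowd the spectrum towards random-coil positions. Your core peaks stay put, so unfolding cannot plausibly dominate between pH 7 and 5.

The comparison also relies on the loaded form staying loaded. Protons compete with calcium for the loop's carboxylates, whose usual pKa values near 4 can be raised towards 5 or above by their clustering in the empty site. Calcium affinity may therefore weaken by roughly severalfold to tenfold at pH 5. However, the C-terminal EF-hand is the tighter site, and an ordinary millimolar excess of calcium should keep it mostly occupied. Your buffers bind calcium too weakly to strip it, and there is no phosphate to precipitate it.

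Amides also sense neighbouring groups, and S100A12 has histidines that titrate in this interval, including those near its C-terminus. They should produce shifts in both forms, mainly around themselves. That limits assigning each moving peak to one carboxylate, but is unlikely to erase a contrast across the whole binding loop.

I would expect clearly larger changes in the calcium-free form, around residues 61–72, growing towards pH 5 as the carboxylates begin to protonate and the flexible loop adjusts. Those curves may not plateau until you go lower. In the calcium-loaded form, coordination lowers the ligands' effective pKa values and holds the loop in place, so the same peaks should move comparatively little. Any appreciable calcium release is more likely in your pH 4–5 series.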